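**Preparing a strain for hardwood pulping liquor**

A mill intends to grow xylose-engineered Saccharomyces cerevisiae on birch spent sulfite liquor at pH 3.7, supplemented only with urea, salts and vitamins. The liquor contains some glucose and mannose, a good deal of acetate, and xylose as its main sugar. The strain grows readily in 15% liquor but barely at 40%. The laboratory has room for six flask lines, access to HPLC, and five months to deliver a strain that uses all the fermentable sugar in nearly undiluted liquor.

Most people would first passage all six lines in the mill's own recipe. This can yield tolerant yeast that leave the xylose behind. Cells consume hexoses, then acetate, then xylose, so if poorly nourished cultures stall early, passaging probably rewards only survival and a short lag. Yeast extract helps cultures grow densely and reach the xylose phase, and some lines evolved this way later consume xylose with urea and minerals too.

1. Give four lines 10 g/L yeast extract. Give two lines 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. The exact split is untested, but enrich most lines.
2. Begin at 15% liquor. Add 20 g/L xylose below 30% liquor, and 10 g/L from there to 50%. Buffer with 50 mM potassium hydrogen phthalate, because acetate consumption raises the pH.
3. Start each passage at OD600 0.1 or less. A dense inoculum can withstand inhibitors without adapting.
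4. Transfer as growth levels off, confirming by HPLC that the xylose is gone. If a mineral line keeps stopping low with xylose remaining, branch it into yeast extract.
5. When lag and final density stop improving, strengthen the liquor, working toward about 90%.
6. Screen isolates from every line in concentrated liquor with the mill's supplements. Rank them by residual xylose and final biomass before lag.

The screen is essential, because some extract-evolved isolates grow poorly on minerals, and a quick starter may hardly touch xylose. Growth on xylose in clean medium does not establish that it will be used in liquor. Recheck tolerance if a production pathway is added later.

The evidence for this approach is narrow, and nitrogen shortage is not the proven cause of stalling. Let your own sugar measurements decide: if mineral cultures already finish their xylose, enrichment may be unnecessary.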